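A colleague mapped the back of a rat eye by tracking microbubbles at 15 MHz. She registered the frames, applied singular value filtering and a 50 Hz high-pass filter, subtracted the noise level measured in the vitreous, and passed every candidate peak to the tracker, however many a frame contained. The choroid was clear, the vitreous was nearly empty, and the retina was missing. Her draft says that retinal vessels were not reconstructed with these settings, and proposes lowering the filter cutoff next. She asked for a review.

Maps like this arise by finding bubble echoes in each filtered frame and joining their positions into tracks. A vessel appears only if its bubbles survive every stage. When software retains a fixed number of the brightest peaks, a weak layer beside a strong one can vanish, even if that number exceeds the expected bubble count. Bright bubbles, clutter and noise probably use up the allowance. In that case, the first step is to reprocess without the cap, followed by proper denoising before any measurement.

Here, however, every candidate reached the tracker. There is no cap to remove, and the clean vitreous gives no sign that false localizations are swamping the image.

Her proposal should go ahead. A high-pass filter suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), about 2.5 mm/s with her settings, and small retinal vessels can carry slower flow. She should lower the cutoff while watching for returning tissue signal. If the retina remains missing, the imaging plane, sensitivity and actual perfusion come next. Her cautious wording can stand.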